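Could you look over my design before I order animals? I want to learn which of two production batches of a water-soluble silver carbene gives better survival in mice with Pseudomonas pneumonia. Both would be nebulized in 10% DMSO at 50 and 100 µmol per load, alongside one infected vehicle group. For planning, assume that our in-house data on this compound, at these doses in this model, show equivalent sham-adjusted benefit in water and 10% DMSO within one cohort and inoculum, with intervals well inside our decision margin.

Each survival figure you collect will reflect the infection, the vehicle, the drug, and any joint effect of vehicle and dose. Your vehicle group accounts for only the first two. That matters when a soluble silver compound goes into DMSO unchecked, because such compounds can lose benefit with increasing dose in 10% DMSO while keeping it in water.

Your in-house comparison deals with that concern. It covers the compound, both doses and the model, and it excludes a vehicle gap large enough to affect your choice. You have no need for extra water groups.

Infect one cohort from a single inoculum and randomize it into five groups: each batch at each dose, plus the DMSO sham. Keep the nebulizer settings and follow-up identical. Calculate benefit as treated survival minus sham survival, then estimate the difference between batches at each dose with a confidence interval. Size the groups for the smallest batch difference you would act on.

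Order the animals for those five groups and keep your shared vehicle.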